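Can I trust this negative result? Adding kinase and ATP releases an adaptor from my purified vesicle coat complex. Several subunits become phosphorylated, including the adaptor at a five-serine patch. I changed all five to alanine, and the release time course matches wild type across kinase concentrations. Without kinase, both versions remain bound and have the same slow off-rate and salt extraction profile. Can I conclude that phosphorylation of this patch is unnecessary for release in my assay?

Yes. A full alanine mutant can mislead when its substitutions weaken binding, so that it leaves without needing phosphorylation. Smaller subsets can then uncover a hidden block. Your mutant, however, holds on just as firmly as wild type and still needs the kinase to come off, which rules out that escape route.

Report that phosphorylation of the patch is dispensable under these conditions. There is no reason to build partial mutants. Look next at the other phosphorylated sites, including those on the coat subunits.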